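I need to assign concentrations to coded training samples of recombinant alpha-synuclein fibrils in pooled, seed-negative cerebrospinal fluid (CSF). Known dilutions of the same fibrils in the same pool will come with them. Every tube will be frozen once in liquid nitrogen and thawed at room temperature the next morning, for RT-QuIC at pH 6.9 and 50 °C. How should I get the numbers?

Timing is the natural measure, provided that handling leaves equal doses equally active. Freezing dilute seeds gives me pause, since in water it can shorten lags markedly, most of all in weak standards, possibly by snapping fibrils. Unknowns read against those would come out low.

These seeds are in CSF, though, where even five cycles make no obvious difference. CSF can itself hasten or delay seeding, and donors vary, but all my tubes share one pool and one history.

An ordinary standard curve will serve. I'll run everything together in replicate with unseeded controls, score lags blind, fit lag = a − b × log10(concentration) over the straight region, and interpolate.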